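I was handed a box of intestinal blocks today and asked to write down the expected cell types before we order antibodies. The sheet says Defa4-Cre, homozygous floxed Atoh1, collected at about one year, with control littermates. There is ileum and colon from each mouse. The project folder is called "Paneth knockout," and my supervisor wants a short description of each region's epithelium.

The driver suggests Paneth loss, but goblet and enteroendocrine cells also need Atoh1, and this cross loses its cell type specificity with age. I therefore expect mostly enterocytes in the ileum, possibly with tuft cells, which can bypass Atoh1 there. Regional specificity should hold, leaving the colon its usual colonocytes, goblet, enteroendocrine, and tuft cells. Lysozyme alone would simply confirm the folder's name, so I'll also order MUC2, chromogranin A, and DCLK1 antibodies and count against littermates. The evidence behind my prediction is slim, so these blocks must settle it.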